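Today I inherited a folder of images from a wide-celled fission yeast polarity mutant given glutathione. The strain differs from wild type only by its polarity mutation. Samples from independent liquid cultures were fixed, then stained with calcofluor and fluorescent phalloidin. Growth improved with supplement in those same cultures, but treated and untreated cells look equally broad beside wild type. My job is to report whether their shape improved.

A flat result would worry me if the cells had grown while expressing Lifeact-GFP, which can partly correct shape and leave less for a treatment to fix. These cells carry only the polarity mutation, and the actin stain went on after fixation, so labeling could not have changed how they grew. I will compare the groups as usual, subtracting treated from untreated width for each replicate and reporting the mean with its confidence interval. If it is tightly centered near zero, I will report better growth without measurable narrowing under these conditions.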